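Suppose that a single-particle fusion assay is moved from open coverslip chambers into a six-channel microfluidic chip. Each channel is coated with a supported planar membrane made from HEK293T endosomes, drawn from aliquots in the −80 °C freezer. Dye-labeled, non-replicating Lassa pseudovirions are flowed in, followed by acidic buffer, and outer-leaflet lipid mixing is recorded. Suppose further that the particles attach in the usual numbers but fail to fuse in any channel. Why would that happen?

This is what frozen endosomes do. After storage at −80 °C, HEK293T endosomes give membranes that dock Lassa pseudovirions normally but no longer support fusion. The surface also looks malformed instead of smooth. Since binding survives, the failure is easily blamed on inactive particles or on an inhibitory substance in the chip.

Why freezing has this effect is unknown. Thawed vesicles might fail to spread into a proper bilayer, or lipids or proteins needed for fusion might be harmed, but neither idea has been tested. Normal attachment is no evidence that those molecules are intact. The procedure is the same in either case.

1. Isolate new endosomes and hold them at 4 °C. Make sure that whoever does the isolation knows not to freeze them.
2. Coat channels from this stock for no more than two weeks. It will lose about a quarter of its fusion activity in that time, so book further isolations for a longer project.
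3. At every session, examine the membrane in each channel for smoothness.
4. Reserve a channel for an untreated or vehicle control. Acidify it and divide the number of particles that fuse by the number docked. A docking count alone must never qualify a chip, because damaged membranes pass that test.
5. Compare treated channels only with controls made on that day from that isolation. Otherwise the gradual decline in storage can resemble inhibition. Do not scale results up to replace the lost quarter, which is only a rough allowance for planning.

The pseudovirion stocks can remain at −80 °C, since they keep their ability to fuse and do not have to form the planar membrane. Before altering the chip or ordering more particles, replace the thawed endosomes with a refrigerated preparation and repeat the control.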